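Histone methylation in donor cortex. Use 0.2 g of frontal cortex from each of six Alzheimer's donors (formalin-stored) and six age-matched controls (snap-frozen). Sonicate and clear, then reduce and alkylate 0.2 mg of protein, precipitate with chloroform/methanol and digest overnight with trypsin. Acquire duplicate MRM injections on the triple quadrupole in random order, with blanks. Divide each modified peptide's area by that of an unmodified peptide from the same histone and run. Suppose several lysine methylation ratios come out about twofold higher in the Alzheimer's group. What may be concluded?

Nothing about Alzheimer's disease may be concluded. The ratios differ between the two sets of specimens, but every Alzheimer's sample was stored in formalin and every control was frozen, so diagnosis cannot be separated from preservation.

This matters because formaldehyde acts on the very residue being measured. It reacts with lysine amino groups to form hydroxymethyl adducts, Schiff bases and crosslinks, and prolonged storage can also yield methylated lysine. These methyl groups add the same 14 or 28 Da as biological mono- and dimethylation. The resulting peptides have the same retention times and transitions, so MRM cannot distinguish their origin. For a mark of low occupancy, converting only a small fraction of the unmodified lysine could double the signal.

Normalisation does not rescue the comparison. Crosslinking reduces histone extraction, and modified lysines block trypsin, so recovery changes differently for each peptide. Selective loss of the unmodified reference would raise several ratios together. The protocol also has no step to reverse crosslinks, and adding heat would not remove stable methyl groups. Random injection order, duplicates and blanks control drift, precision and carryover, whereas this bias is already in the tissue.

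Repeat the comparison with snap-frozen cortex from both groups, matched for age, region and post-mortem interval, and processed together. If only fixed Alzheimer's tissue is available, use controls fixed in the same way for a similar time, and treat the findings as provisional. Splitting a few frozen specimens and fixing half would show whether formalin alone moves these ratios, although brief fixation will not reproduce years of storage.

A real disease difference remains possible, but these samples cannot establish its size or even its direction.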